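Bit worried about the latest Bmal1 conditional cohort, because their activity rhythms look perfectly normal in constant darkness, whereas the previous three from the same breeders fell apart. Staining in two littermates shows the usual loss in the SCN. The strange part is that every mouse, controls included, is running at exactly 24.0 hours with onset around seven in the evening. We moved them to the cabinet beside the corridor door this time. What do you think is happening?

I think light is leaking in from the corridor. Free-running C57BL/6 controls should drift at around 23.5 to 23.8 hours, so a shared 24.0 points to an outside cue. Light can entrain the controls and suppress daytime running in the knockouts, making them look rhythmic without a working SCN clock.

1. Check for light first, especially if the corridor lights go off at seven. Sit in the darkened room for 15 to 20 minutes with the corridor lit, and test the cabinet seals with a flashlight inside. Confirm that its own timer isn't still running a 12:12 cycle, too. Fix gaps with blackout tape and a door curtain.
2. If it's truly dark, suspect daytime noise, vibration or temperature cycles. Log these alongside light for 48 hours, and vary the timing of welfare checks. A rhythm that changes on weekends suggests human traffic.

The decisive test is to move them back to the old cabinet, or another proven dark one, for two weeks. Controls should drift away from seven o'clock and knockouts should fall apart within days. Only if controls free-run while knockouts stay rhythmic would I regenotype and stain those animals.

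The cohort should still be usable. Just restart your constant darkness analysis from the move.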